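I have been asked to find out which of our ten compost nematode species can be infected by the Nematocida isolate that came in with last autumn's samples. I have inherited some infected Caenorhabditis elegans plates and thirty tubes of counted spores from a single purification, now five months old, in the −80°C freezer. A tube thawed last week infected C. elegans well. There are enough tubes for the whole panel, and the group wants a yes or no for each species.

What would a no from these tubes mean? Stored spores can still infect a permissive worm after losing the ability to infect a marginal one, so last week's check cannot vouch for any negative. Before I call a species uninfected, it has to meet unfrozen spores purified that same day.

I will therefore expand the infected plates and have larvae ready for three separate purification days. Each time I will filter, count, and plate immediately, with equal doses across species, two strains apiece, an additional higher dose, and C. elegans and spore-free controls. I will score meronts and spores at 72 hours at 23°C and revisit negatives at 120 hours, logging counts and spore history. Zeros will be reported as no infection detected, with a 95% upper bound of about 3/n for n worms given that inoculum.

The storage loss is poorly documented, but this precaution is cheap. To check it here, I can freeze part of one preparation and later repeat the same dose on its least susceptible host strain.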